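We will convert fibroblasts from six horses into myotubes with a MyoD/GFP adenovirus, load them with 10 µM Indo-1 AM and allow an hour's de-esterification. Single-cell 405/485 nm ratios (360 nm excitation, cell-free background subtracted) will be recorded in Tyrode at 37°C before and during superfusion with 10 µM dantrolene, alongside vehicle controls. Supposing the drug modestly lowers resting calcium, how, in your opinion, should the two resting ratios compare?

Let's set the direction first. Calcium-bound Indo-1 emits near 405 nm and free dye near 485 nm, so less calcium means a lower ratio. As a rough guide, a fall from 100 to 80 nM might move it by around a tenth or less.

Now suppose we get a misleading answer despite flat vehicle traces. What arrives only with the drug? Dantrolene is yellow, absorbs near our excitation and 405 nm emission, and fluoresces weakly. Dimming the excitation cancels in the ratio, but absorbing 405 nm light does not. At 10 µM, we expect an absorbance of roughly 0.02 per millimetre, so that effect is a few percent through a millimetre of bath and negligible through the coverslip on an inverted microscope.

Its fluorescence deserves a closer look. Subtracting background with drug present removes the bath contribution, but misses dantrolene in cell membranes. That would mainly add to the 485 nm channel and lower the ratio. To mimic the whole response, it would need to add something like 5 to 10% to that channel. Indo-1 is much brighter, and much of dantrolene's emission lies at longer wavelengths, so in well-loaded cells we would expect a smaller contribution. It could inflate the fall, but would not reverse it.

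GFP and cellular autofluorescence also escape cell-free subtraction. GFP is excited poorly at 360 nm and adds a fairly steady signal, mainly at 485 nm. It shifts absolute ratios and can compress the response, while leaving the direction within each cell intact.

So we should expect a modestly lower 405/485 ratio during dantrolene than before it, with little change in vehicle. Before converting that fall to calcium, we should superfuse dantrolene over transduced myotubes without Indo-1 and subtract any change in each channel.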